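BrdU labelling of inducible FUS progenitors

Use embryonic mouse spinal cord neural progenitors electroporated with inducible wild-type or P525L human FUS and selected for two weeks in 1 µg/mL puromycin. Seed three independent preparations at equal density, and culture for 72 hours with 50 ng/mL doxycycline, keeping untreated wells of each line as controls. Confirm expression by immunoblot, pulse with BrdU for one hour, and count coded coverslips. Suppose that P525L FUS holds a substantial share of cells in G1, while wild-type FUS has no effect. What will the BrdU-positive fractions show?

A one-hour BrdU pulse labels the cells that are in S phase during that hour. Cells held in G1 do not enter S phase, and 72 hours of induction allows ample time for those already replicating to finish and for the labelled share to fall.

Only induced wells receive doxycycline, so it is reasonable to ask whether the drug could slow growth itself. It can do so by inhibiting mitochondrial translation, but that generally takes concentrations around 1 µg/mL or more, roughly twenty times this dose. The induced wild-type line also receives identical exposure, so a drug effect would appear there too and could not explain a fall confined to the mutant.

Induced P525L cultures will therefore show a clearly lower BrdU-positive fraction than both their untreated controls and the induced wild-type cultures, while wild-type wells will read about the same with or without doxycycline. The drop will roughly track the share of cells held: arresting half of the cycling cells, for example, would about halve the labelled fraction.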